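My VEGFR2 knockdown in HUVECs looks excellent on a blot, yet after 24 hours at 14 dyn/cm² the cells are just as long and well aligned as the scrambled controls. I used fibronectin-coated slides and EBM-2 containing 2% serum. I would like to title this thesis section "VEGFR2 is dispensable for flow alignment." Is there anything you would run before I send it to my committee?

Test M199 before using that title. HUVECs can align and elongate despite VEGFR2 knockdown in your medium, while the same knockdown impairs both in M199, supplemented or not. More EBM-2 repeats would miss this.

Run scrambled and knockdown cells in both bases with 2% serum, the same donors and 15 dyn/cm², switching media four hours before flow. Add Tie-2 knockdown, which should impair both responses in either base. Test the medium-by-knockdown interaction, since evidence for this dependence is still slim, and name the medium in your conclusion.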